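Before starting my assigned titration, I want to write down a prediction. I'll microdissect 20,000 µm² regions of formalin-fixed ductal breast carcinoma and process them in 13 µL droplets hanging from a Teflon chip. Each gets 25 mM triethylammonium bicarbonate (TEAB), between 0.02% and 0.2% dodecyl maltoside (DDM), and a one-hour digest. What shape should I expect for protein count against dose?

I'm inclined to draw a hump, but that expectation comes from vessels with much more wall. A hump needs an initial benefit, later overtaken by harm. Where there is little loss to prevent, the rising part may be missing altogether.

These droplets probably lose little protein to the Teflon, and counts can indeed simply fall as DDM increases. What does the damage is unknown. If I expected a hump, I'd read my lowest dose as its summit and settle for reduced coverage.

So I predict a downward slope, with the best value at zero, outside my planned range. Other labs get mixed results, which makes this a prediction to test. I'll add 13 µL of 25 mM TEAB alone, cut at least five matched regions per condition and search each condition separately. Plain buffer will be my working recipe unless some dose outperforms it.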